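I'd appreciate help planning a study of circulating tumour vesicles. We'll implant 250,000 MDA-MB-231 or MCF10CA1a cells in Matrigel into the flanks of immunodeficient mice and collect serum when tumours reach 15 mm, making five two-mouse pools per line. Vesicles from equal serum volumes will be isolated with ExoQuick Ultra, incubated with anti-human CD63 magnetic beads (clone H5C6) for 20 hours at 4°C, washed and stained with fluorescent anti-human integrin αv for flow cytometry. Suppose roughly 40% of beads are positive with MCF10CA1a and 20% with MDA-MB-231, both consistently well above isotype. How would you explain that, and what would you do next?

Bead capture assays were developed largely on concentrated culture vesicles, which come from one species and load the beads heavily. Serum from xenografted mice differs in both respects.

Mouse vesicles, including those released by platelets during clotting, will greatly outnumber tumour vesicles. However, H5C6 recognises human CD63 and is not expected to bind the mouse protein appreciably. To explain the signal, host vesicles would have to survive washing and also bind the anti-human αv antibody well above isotype. That is unlikely with a species-selective detection clone.

Loading matters more. Tumour vesicles probably leave the beads unsaturated, so positivity depends on both their number and their αv content. A roughly twofold difference in abundance is plausible even at matched tumour diameter, given differences in viable mass, vascularity and shedding.

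The likeliest explanation is that both tumours release CD63-positive, αv-bearing vesicles into blood, with MCF10CA1a yielding more captured αv per serum volume. This does not establish twice as much αv per vesicle. Next, stain parallel beads for human CD81 or CD9 to gauge loading, compare median fluorescence across a dilution series, and relate the results to tumour weight. Serum from Matrigel-only mice, with and without spiked culture vesicles, will confirm specificity and recovery.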